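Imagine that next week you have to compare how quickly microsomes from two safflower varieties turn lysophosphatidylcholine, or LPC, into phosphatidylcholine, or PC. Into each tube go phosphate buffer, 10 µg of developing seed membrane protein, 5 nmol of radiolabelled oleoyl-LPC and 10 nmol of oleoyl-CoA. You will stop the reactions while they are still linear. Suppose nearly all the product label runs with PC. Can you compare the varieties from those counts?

You can. Some of you will have worked out that we're adding 500 nmol of LPC per milligram, far more than these membranes contain, so let's recall when that would be a worry.

If you give safflower microsomes no acyl-CoA, they can still make PC, by moving an acyl group from one lipid to another. With oleoyl-LPC near the native level, PC is the main product. With a large excess, free fatty acid can take over, although the evidence is slim and the reason is unknown. For that experiment you would measure the native LPC and add about the same amount.

Now look at what is in our tube. It contains oleoyl-CoA. We're measuring acylation driven by a donor that we supply, and excess LPC can serve perfectly well as the acceptor. The plate agrees, because hardly any product label lies in fatty acid or diacylglycerol.

So keep the recipe. Subtract the blank, divide the PC radioactivity by the substrate's specific activity, and compare the varieties in nanomoles per minute per milligram.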